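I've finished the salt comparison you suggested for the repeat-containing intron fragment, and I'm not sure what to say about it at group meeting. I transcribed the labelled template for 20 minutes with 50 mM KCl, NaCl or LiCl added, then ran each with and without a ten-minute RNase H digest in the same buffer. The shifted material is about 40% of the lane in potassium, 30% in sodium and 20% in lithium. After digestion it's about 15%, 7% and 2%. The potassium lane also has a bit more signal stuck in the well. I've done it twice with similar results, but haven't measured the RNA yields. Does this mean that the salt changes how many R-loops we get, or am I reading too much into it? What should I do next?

You can say that salt changes the amount of shifted material, but whether it changes R-loop formation depends on what survives digestion. Subtracting that leaves about 25% in potassium, 23% in sodium and 18% in lithium, but could hide a real difference. An R-loop with a G-quadruplex in its displaced strand can partly resist a short digest, so the true values may be nearer your 40%, 30% and 20%.

The order of resistance matches quadruplex stabilisation, so if the repeat is G-rich, that's my best guess, and quadruplexes could also explain the signal in the well. Such protection varies with template and enzyme, so it needs checking. Alternatively, the survivor may be quadruplex DNA alone, digestion efficiency may differ between salts, or the salts may change how much RNA is made.

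Next, transcribe in each salt, exchange the samples into one common RNase H buffer, and digest at 37°C for 10, 30 and 60 minutes alongside a plain hybrid control. A band that keeps fading suggests slowly digested hybrid, while a plateau doesn't rule one out. Include untranscribed template in each salt, treat with proteinase K before loading, and count the well signal consistently. Measure RNA yields from the same reactions, and get at least three replicates.

Count the survivor as R-loop if it vanishes when 1 mM ITP plus 4 mM GMP replaces GTP, weakening the hybrid, and runs above a quadruplex-only marker (template slowly cooled from 95°C in 100 mM KCl and 40% PEG-200). Transcribing with 7-deaza-GTP plus GMP tests whether RNA-containing quadruplexes are involved.

For group meeting, show stacked bars of sensitive and resistant material with both runs plotted, and present quadruplex-containing R-loops as the hypothesis you're testing.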